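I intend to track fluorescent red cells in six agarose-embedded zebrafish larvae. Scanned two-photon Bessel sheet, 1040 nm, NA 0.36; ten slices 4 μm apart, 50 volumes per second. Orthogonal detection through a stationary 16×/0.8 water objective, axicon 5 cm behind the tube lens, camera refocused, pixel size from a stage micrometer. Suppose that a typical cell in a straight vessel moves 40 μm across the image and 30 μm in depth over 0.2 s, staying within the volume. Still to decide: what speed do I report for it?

The obvious reading is the three-dimensional displacement divided by time. The cell travels √(40² + 30²) = 50 μm in 0.2 s, giving 250 μm/s. The vessel is straight, so displacement is a good measure of path length. Using the image plane alone would give 200 μm/s, which is 20% too low.

What could undo this is the axicon. It stretches the detection focus and adds side lobes and some aberration, so I should ask whether the resulting blur could falsify either distance.

Depth comes from the position of the sheet that excites the cell. At this wavelength and NA, the two-photon Bessel core is roughly 1 μm thick, and the quadratic excitation suppresses its rings. The stretched detection focus simply lets a stationary objective see all ten planes, which span 36 μm. It cannot make a cell fluoresce in a plane where it is not illuminated.

Sideways, the axicon puts a halo around each cell and lowers contrast. However, I am following the centre of an object several micrometres wide. Roughly symmetric blur leaves that centre in place, and any constant offset cancels between positions. The micrometer calibration accounts for the magnification of the modified detection path.

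To change the speed by 10%, the optics would have to distort the track length by about 5 μm. A rough error of 1 μm laterally shifts the speed by only 4 μm/s, while 2 μm in depth, half a slice spacing, shifts it by about 6 μm/s. Timing is also adequate, with ten volume intervals along the track and about 5 μm of movement in each.

The simple calculation holds. I will report about 250 μm/s for this cell, with components of 200 μm/s across the image and 150 μm/s in depth.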